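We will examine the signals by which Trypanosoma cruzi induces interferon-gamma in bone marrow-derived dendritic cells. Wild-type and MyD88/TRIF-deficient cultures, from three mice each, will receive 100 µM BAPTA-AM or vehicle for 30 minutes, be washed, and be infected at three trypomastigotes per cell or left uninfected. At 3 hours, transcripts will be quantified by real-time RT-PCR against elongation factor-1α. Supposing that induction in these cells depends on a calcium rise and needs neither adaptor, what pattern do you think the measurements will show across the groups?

My first question is whether the chelator is still there when the parasites signal. The wash removes external BAPTA-AM, but esterases will have converted what entered into charged, trapped BAPTA. Loading at 100 µM for 30 minutes could give very roughly a millimolar inside. A calcium transient raises free calcium from about 0.1 to 1 µM and, allowing for native buffers, moves tens to perhaps a hundred micromolar in total. BAPTA binds far faster than such a signal develops and has several times the capacity needed. It does leak out over hours, and sustained influx could load it, but most would have to be lost or saturated early to restore a full response. Parasite contact begins within minutes to an hour, so I expect at most some late, partial escape by 3 hours.

Next I consider invasion, since trypomastigotes use host calcium signals to recruit lysosomes and enter. Washing largely spares the parasites from direct loading, but buffered host cells may still admit fewer. The reduction could be appreciable, although dendritic cells also take up parasites by phagocytosis. It would push the transcript in the same direction as blocked signalling, so it leaves my prediction intact. Counting intracellular parasites would matter for placing the calcium requirement downstream of entry.

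Finally, this is a heavy load that could stress cells and slow translation. Over just 3 hours, though, I expect the abundant, long-lived elongation factor-1α message to shift little compared with a severalfold induction, and uninfected BAPTA-treated wells will reveal any baseline effect.

I therefore expect low or undetectable interferon-gamma mRNA in all uninfected groups, and clear induction of broadly similar size in infected, vehicle-treated wild-type and MyD88/TRIF-deficient cultures. BAPTA-AM should sharply reduce that induction in both genotypes, towards the uninfected level. The measurements should separate by infection and chelator, with little difference by genotype.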